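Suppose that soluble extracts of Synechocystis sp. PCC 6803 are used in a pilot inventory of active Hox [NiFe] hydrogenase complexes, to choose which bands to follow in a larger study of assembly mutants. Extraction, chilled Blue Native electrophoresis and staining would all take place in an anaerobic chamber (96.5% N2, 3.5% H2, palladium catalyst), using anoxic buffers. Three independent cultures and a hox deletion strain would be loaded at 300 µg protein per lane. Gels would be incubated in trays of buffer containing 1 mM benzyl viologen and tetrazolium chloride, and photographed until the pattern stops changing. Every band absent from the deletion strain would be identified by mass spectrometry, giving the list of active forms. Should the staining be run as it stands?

Your deletion strain handles staining unrelated to Hox, three cultures address reproducibility, and anaerobic handling limits oxygen damage. Mass spectrometry will find co-migrating proteins at that load, but you can still ask which Hox subunits are present. The harder problem is an active form that never produces a band.

The only electron donor you supply is the chamber's hydrogen. At 3.5%, that gives about 27 µM in solution, against roughly 800 µM under pure hydrogen. The chamber replenishes it, but only by diffusion through buffer and gel.

That also sets the reducing power. At pH 7, the hydrogen couple sits near −370 mV instead of −414 mV, barely below benzyl viologen at about −360 mV. Tetrazolium traps electrons irreversibly, so an already active enzyme can still deposit colour, and I would expect your strongest band to appear.

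However, the same trap keeps the viologen oxidised, and [NiFe] enzyme in an inactive resting state needs reduction before it turns over. Anoxic handling does not guarantee that activation, particularly once electrophoresis has removed the cell's reductants. Low hydrogen could therefore leave scarce or slowly activating complexes undetected, and there is no reason to assume that all assemblies respond alike.

Would waiting for a stable pattern rescue them? It would help with slow, steady turnover, but a form that never activates, or decays before staining visibly, also gives a stable pattern. The deletion lane cannot expose that omission, and your larger study would inherit it, possibly missing the very intermediates you want to follow.

I would therefore change the staining atmosphere. Keep the extraction and electrophoresis, but stain in hydrogen-saturated buffer in a sealed vessel under 100% hydrogen, gassed safely outside the chamber and away from its catalyst. Build your list from those gels.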